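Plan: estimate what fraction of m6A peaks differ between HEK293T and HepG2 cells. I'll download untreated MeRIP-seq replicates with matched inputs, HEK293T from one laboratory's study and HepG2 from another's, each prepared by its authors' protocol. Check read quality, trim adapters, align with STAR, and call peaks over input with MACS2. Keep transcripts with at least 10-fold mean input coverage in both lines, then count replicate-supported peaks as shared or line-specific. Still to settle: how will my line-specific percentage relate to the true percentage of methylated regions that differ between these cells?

Consider what an mRNA goes through before it becomes a peak. Its cell grows in one laboratory's medium and serum, at a particular density, and is then washed, perhaps trypsinized, and held before lysis. Brief waits probably change little, because m6A is mostly deposited during transcription and most messages last for hours. Days of different culture conditions can matter more, but that variation is probably smaller than what follows extraction.

The molecule is next selected, fragmented, exposed to a particular antibody, washed and amplified. A partly methylated fragment may be recovered well in one protocol and barely exceed background in another. MACS2 then turns this graded difference, together with sequencing depth, into presence or absence. Every such choice is completely confounded with cell line. Replicates share their laboratory's biases, so requiring replicate support preserves those biases. Matched inputs and the coverage filter reduce expression artefacts, but do not equalize immunoprecipitation.

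The effect need not be extreme to dominate. As a rough illustration, if both lines had identical methylation and each study independently detected 70% of the regions, 49% would be found in both and 42% in only one. About 46% of all detected peaks would then look line-specific with no biological difference at all. Such incomplete detection is realistic for MeRIP-seq, whereas true presence-or-absence differences in commonly expressed transcripts should be fairly limited, since m6A placement depends largely on sequence and exon structure.

The line-specific percentage will therefore probably overestimate the true percentage substantially, and these data cannot supply a correction factor. It should be reported as disagreement between two datasets. Running the same pipeline on HEK293T from different laboratories, and likewise on HepG2, would show the technical baseline. A biological estimate needs both lines grown and processed together, with enrichment compared quantitatively or methylation measured by an antibody-independent method.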